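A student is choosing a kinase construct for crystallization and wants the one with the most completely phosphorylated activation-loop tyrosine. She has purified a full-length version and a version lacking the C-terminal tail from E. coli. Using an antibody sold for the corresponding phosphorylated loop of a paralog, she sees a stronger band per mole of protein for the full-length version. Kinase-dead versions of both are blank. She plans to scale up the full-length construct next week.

The usual approach is to accept the blank kinase-dead lanes as validation and pick the brightest construct, but those lanes lack every autophosphorylation site and cannot show which one produces the signal.

**1. How could her ranking be wrong?**

The antibody may bind phosphotyrosines outside the loop. If the tail carries some, the longer protein could give a stronger band even with less loop phosphorylation. Close resemblance to the paralog makes binding to the loop plausible without excluding binding elsewhere, and a record of published use does not exclude it either. So far, she knows that both preparations contain kinase that folded and autophosphorylated on tyrosine.

**2. What should she do before scaling up?**

The essential addition is a mutant of each construct with phenylalanine in place of the loop tyrosine. She should express wild-type, kinase-dead and site-mutant proteins under identical conditions and blot them together. She should then probe with each candidate phospho-antibody, a general phosphotyrosine antibody and an antibody to a shared tag, judging the candidates by performance regardless of their labels. For each lane, she calculates:

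Normalized signal = (phospho-signal − kinase-dead background) / total recombinant protein signal.

Loading should be comparable, and she should omit the ratio wherever total protein is near background.

**3. Which outcomes let her choose a construct?**

If an antibody loses its signal on both site mutants while those mutants still autophosphorylate elsewhere, she can use it to compare relative loop phosphorylation. If signal persists, that antibody cannot support the ranking. Subtracting mutant from wild type will not give occupancy, because the mutation may also change activity toward the other sites. If all phosphorylation vanishes, the mutant may simply be inactive and the test is inconclusive. Should no antibody pass, she should map the sites by tandem mass spectrometry and base her choice on a quantitative measurement of the loop peptide.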